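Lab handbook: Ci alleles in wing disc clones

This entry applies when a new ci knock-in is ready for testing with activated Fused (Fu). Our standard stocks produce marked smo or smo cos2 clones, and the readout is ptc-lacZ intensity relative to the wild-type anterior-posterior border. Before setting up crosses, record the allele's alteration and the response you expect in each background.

1. List the Fu sites lost, checking S218, S286/T294, S1230 and S1382, because retained sites alone mislead.
2. Without Cos2, predict strong stimulation for intact Ci, but inhibition or no change if a cluster is missing. Hyperactive deletions are no exception.
3. Run both backgrounds, because a strong response with Cos2 can reverse without it.
4. Subtract activity without Fu from activity with Fu. Test two-sided, since evidence is limited and falls are possible.
5. Confirm that dose-matched wild type rises without Cos2, which shows that the kinase works.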